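Read hastily, a flat shape score says that a treatment has done nothing for a stunted fungus. Yet its pellets may have grown both rounder and more ragged, which push the score in opposite directions. Substantial effects can all but vanish when they are folded into a single number.

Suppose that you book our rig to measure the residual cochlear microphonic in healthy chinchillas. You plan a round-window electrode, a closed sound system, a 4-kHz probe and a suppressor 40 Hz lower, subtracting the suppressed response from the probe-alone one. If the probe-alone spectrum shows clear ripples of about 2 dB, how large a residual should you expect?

The electrode does physically what the shape formula does arithmetically. Your suppressor singles out hair cells at the probe's traveling-wave peak, where some currents push the voltage up while others pull it down. The residual will therefore understate their activity, and you may blame the preparation. Its known size in chinchillas is about 18 dB below the probe-alone response, which is quite enough to cause those ripples.

If you need the probe's own peak region, book time for about 125 times as many averages per condition to match the probe-alone signal-to-noise ratio. Otherwise, use a suppressor at 2.1 times the probe frequency, which acts where currents add nearly in phase. Expect about 8 dB down, requiring about 13 times the averages. This residual describes the suppressor's place, so set the suppressor to your target frequency first, then put the probe about an octave below.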